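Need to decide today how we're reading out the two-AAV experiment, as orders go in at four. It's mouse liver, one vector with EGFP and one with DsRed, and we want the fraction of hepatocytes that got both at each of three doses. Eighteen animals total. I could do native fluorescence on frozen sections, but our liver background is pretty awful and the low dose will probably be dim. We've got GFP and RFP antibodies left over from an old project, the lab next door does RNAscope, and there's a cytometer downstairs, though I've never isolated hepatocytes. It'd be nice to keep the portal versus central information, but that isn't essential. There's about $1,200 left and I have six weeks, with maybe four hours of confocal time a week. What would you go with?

I'd go with antibody staining on fixed frozen sections. It lifts dim cells above the background, keeps zonation and fits your budget.

Before four, check that your primaries come from different species and that the anti-RFP recognizes DsRed, as some mCherry monoclonals don't. Otherwise, order chicken anti-GFP and a rabbit polyclonal validated on DsRed. Get highly cross-adsorbed secondaries, Alexa 647 for GFP and 568 for DsRed, to avoid liver's strong green background, plus an autofluorescence quencher such as TrueBlack. That should leave money over.

You need uninjected and single-vector livers for thresholds and crosstalk, so arrange those today. The EGFP-only liver is essential, because some rabbit anti-RFP antibodies also recognize EGFP, making cells with one vector score as having both. Stain it with the full antibody mix and check that even the brightest cells stay red-negative. If they show red that disappears without the anti-RFP, buy a different one and retest before staining the cohort.

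Perfuse, fix overnight in 4% PFA, sink in 30% sucrose and cut at 10 µm. Pilot the primaries around 1:500 in week one. Add DAPI and 488 phalloidin for cell outlines, since many hepatocytes are binucleate, checking that native EGFP doesn't obscure them.

Image about 1,000 hepatocytes per mouse at 20x with fixed settings, sampling portal and central areas, and score in QuPath. At 30 minutes per animal, that's nine confocal hours. Compare each mouse's double-positive fraction with the product of its total green and total red fractions, which is the chance expectation.

If the low dose remains unreadable, borrow your neighbors' RNAscope setup, bearing in mind that probes can also detect vector DNA. I'd skip flow, because learning hepatocyte isolation could consume your six weeks.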